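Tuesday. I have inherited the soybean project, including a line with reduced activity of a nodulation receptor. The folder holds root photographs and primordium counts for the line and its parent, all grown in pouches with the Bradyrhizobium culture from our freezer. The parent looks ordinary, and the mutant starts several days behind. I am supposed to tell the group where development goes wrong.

Normally I would repeat the counts and write "initiation defect," but repeats describe only this pairing. An indifferent symbiont can exaggerate early delays and conceal later faults without slowing the parent. I need a highly compatible strain, chosen by parental shoot dry weight on low nitrogen. I'll run it beside ours on both genotypes at equal density, counting primordia, white nodules and pink nodules over time. Shared defects go to the allele, and shifting ones get labeled strain-dependent. Soybean may differ from the slim Medicago evidence. Meanwhile, I'll say "delayed with this strain."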